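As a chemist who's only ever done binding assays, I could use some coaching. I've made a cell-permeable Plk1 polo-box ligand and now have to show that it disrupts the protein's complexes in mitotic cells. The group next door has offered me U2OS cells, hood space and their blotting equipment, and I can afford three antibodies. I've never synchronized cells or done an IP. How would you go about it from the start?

I'd arrest cells in mitosis, add your ligand, immunoprecipitate Plk1 and blot for loss of a partner. Arresting first matters because otherwise your compound could change the mitotic fraction and confound the comparison.

Buy an IP-validated mouse anti-Plk1 that also works on blots, a rabbit anti-PBIP1 (CENP-U) that detects its phosphorylated forms, and rabbit anti-phospho-histone H3 Ser10 to confirm equal arrest. Plk1 creates its own docking site on PBIP1, whereas Cdk1-primed partners such as BubR1 can drop without direct competition, probably because inhibiting Plk1 lowers Cdk1 activity. This may not hold everywhere, so check with the controls below. Borrow secondaries, and ask a neighbor to supervise a first run without compound.

- Grow two or three 15 cm dishes per condition in DMEM with 10% serum. At 60% confluence, add 100 ng/mL nocodazole for 16 hours.
- Tap off the rounded cells and treat them for two hours, still in nocodazole, with 10 µM MG132 to prevent mitotic exit. Compare DMSO, ligand (try 3, 10 and 30 µM) and ideally an inactive analog.
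- Wash in cold PBS and lyse for 20 minutes on ice in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40. Add fresh protease and phosphatase inhibitors, since binding depends on phosphorylation.
- Spin at 16,000 g for ten minutes, measure protein and save 3% as input.
- Rotate 1 mg of lysate with 2 µg of anti-Plk1 for two hours at 4 °C, then with 25 µL of protein G beads for another hour. Include a borrowed mouse IgG control.
- Wash three times quickly, boil in sample buffer and blot the IPs alongside the inputs.

Keep ligand in the lysis and wash buffers so complexes don't re-form. That also permits disruption after lysis, so support the result by staining intact, treated cells after fixation with your Plk1 antibody, looking for loss from kinetochores.

Success is a dose-dependent fall in slow-migrating, phosphorylated PBIP1 per unit of recovered Plk1, with steady inputs, in three experiments. If that band fades in the input, shorten treatment or lower the dose. If the untreated IP is too weak, transfect tagged Plk1 and capture it on anti-tag beads.

To expose indirect losses, compare tagged wild-type Plk1 with a mutant that still binds phosphopeptide but resists your ligand in your binding assay. PBIP1 should fall only with wild type.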